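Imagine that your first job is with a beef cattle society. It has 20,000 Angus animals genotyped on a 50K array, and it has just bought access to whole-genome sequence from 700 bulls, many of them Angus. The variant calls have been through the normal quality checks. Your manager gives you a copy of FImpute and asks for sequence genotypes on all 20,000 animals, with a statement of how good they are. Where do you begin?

Most of you would load every variant and press go. You might then find that one chromosome keeps aborting, and spend a week hunting for the reason. It can be just a few megabases, thick with sequence variants and almost empty of array markers. Such places probably reflect duplications, assembly mistakes or extreme diversity, and the array cannot tell their haplotypes apart.

So begin by counting. Chop each chromosome into one-megabase windows, and count the sequence variants and the array markers in each. Compare those numbers with the chromosome's medians. Flag the windows short of markers, above all those overloaded with variants. Nobody has a validated threshold, and a flag does not guarantee trouble.

Look up known problem regions as well, but only use coordinates from your own assembly. Intervals from sheep are no use for your bulls.

Now run it. When a chromosome fails, you already have a suspect. Take its most extreme flagged block out of the reference, the targets and the map, renumber the markers, and try again before asking for a bigger machine. Where the run completes, leave the regions in and keep their flags.

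How good is the result? Split the sequenced Angus five ways. Hold each group out, hide everything but its array markers, impute, and correlate with the truth. Plot that window by window, because a terrible megabase barely moves a chromosome average. Tell your manager that associations in windows below about 0.7 are doubtful, and that anything you removed is untested.

You could also spend more computing time on Eagle phasing and Minimac3. That route is more likely to finish, but bad regions stay bad. Keep variants with R² over 0.4 initially, then calibrate for your cattle by plotting cross-validated accuracy against R² bins. And save what you discard, because that filter can hit missense variants hard, and one may be the causal mutation somebody wants.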